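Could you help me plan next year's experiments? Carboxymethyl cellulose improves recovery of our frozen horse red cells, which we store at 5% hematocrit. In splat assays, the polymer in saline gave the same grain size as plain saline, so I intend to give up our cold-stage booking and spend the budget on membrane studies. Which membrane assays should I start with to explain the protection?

Repeat the splats with red cells present before you move that budget. Your plan assumes ice inhibition is excluded, but cells can bring out activity that saline tests miss.

Run saline, polymer, washed cells, and polymer plus cells in independent triplicates, using your protective dose and 5% hematocrit in both suspensions. Within each pair, divide grain size with polymer by grain size without it. If the ratio with cells falls clearly below both one and the cell-free ratio, keep funding ice work. Precedent is thin, and if both pairs show nothing, prioritizing membranes is reasonable.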